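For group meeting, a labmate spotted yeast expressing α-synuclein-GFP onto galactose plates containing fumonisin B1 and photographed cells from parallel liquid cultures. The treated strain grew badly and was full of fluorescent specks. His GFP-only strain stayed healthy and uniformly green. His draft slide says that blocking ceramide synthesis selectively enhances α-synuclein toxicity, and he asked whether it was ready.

Most people would add A30P next, but it binds membranes poorly and could stay healthy even if the drug made every membrane-targeted protein troublesome. Fumonisin B1 can make ordinarily harmless anchored GFP both punctate and severely toxic.

He needs GFP ending in Ste18's last nine residues, expressed at comparable abundance and confirmed to sit harmlessly at the plasma membrane without drug. He should treat it identically, compare treated-to-untreated growth ratios, and score specks separately. The word "selectively" can apply only to whatever α-synuclein does beyond that control.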